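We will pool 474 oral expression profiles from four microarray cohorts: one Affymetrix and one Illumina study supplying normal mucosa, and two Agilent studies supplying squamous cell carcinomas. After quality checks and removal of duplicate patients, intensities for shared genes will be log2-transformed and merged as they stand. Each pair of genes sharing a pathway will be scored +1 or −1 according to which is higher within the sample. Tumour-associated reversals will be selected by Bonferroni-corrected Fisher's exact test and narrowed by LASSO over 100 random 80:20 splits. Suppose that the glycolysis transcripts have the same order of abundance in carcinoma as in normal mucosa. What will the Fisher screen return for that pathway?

Let's draw two columns, normal and carcinoma, and write the platforms underneath. Every normal sample is Affymetrix or Illumina, and every tumour is Agilent. We are hoping that comparing genes within a sample cancels that difference, so let's see what actually cancels.

We can write a measured log intensity as true log abundance, plus a sample offset, plus a probe offset. When we subtract gene B from gene A, the sample offset disappears, and overall scaling or the log transform cannot change the sign. However, the difference between the two probe offsets remains. Each platform uses different probe sequences, transcript positions and labelling chemistry, so that remainder changes with platform.

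How big must it be? It only has to exceed the true gap between the genes. Probe responses commonly differ severalfold, and many glycolysis transcripts lie within severalfold of one another. Widely separated pairs will hold, but closer ones can read A above B in most normals and B above A in most tumours. With 474 profiles, such consistent flips easily survive Bonferroni correction. Our random splits won't expose them either, because training and test sets share the same confounding.

So we should expect the screen to return many highly significant glycolysis reversals, even though the true order is unchanged, and LASSO may build an apparently excellent classifier that recognises Agilent arrays. Batch correction cannot separate platform from disease in this design. We need tumours and normals measured on the same platform, selecting reversals within those cohorts and confirming them in an independent one.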